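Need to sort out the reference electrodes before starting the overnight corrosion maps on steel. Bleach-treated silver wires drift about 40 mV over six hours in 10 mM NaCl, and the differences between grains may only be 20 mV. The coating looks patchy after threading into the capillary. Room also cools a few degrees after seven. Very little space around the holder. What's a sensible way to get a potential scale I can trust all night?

I'd switch to electrochemically chloridised wires and check them against a proper reference before and after each map. The patchy coating is your likeliest problem, since bleach gives a thin layer that scrapes off easily. Cooling by a few degrees should account for only a few millivolts.

1. Polish and rinse the silver, then anodise it in 0.1 M HCl at about 1 mA per square centimetre for 30 to 60 minutes. Make several, rinse them and soak them overnight in 10 mM NaCl in the dark.

2. Fire-polish the back of the capillary and use thinner, straight wire, such as 0.125 mm, so the coating survives. Keep it 2 to 3 cm from the tip to delay dissolved silver reaching the steel.

3. Loosely cap the back to limit evaporation, because a 10% rise in chloride shifts the potential by about 2.5 mV. Shield the wire from light, insulate the enclosure and log its temperature.

4. Test a threaded wire on the bench for six hours, with the pipette dipped in 10 mM NaCl alongside a leakless or double-junction reference. Use a high-impedance meter and aim for under 3 mV of drift. Repeat a brief reading before and after each map, which takes no space at the holder.

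5. Revisit one large grain every 30 to 60 minutes, landing on fresh spots, and interleave the grains if your software allows. This keeps time from being confused with orientation.

If the bench drift follows temperature, improve the insulation. Jumps or steady creep point to the coating or evaporation. If the wire holds steady but your control grain shifts, the steel surface is probably ageing, so don't correct that as reference drift.

Should drift stay above about 5 mV, mount a miniature leakless reference away from the holder and connect it through fine, bubble-free tubing filled with your electrolyte. Until then, run shorter maps with calibrations between them.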